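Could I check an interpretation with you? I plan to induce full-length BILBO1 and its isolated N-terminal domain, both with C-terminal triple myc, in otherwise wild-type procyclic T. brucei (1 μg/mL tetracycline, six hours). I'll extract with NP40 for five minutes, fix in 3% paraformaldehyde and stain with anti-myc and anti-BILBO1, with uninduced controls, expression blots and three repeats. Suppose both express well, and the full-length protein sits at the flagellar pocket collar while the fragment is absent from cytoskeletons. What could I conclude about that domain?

Let's start with what lights up. Anti-myc reports tagged protein that survives extraction, with uninduced cells showing the background. Anti-BILBO1 also sees endogenous protein, so it marks the collar regardless. If the fragment had no targeting ability, we'd expect a good blot band, a BILBO1-positive collar and no myc there, just as you describe.

Could the tag prevent targeting? It would have to abolish nearly all retention, yet the same tag lets full-length protein reach the collar. The junction differs in the fragment, but a flexible tail is unlikely to disable an independently folding domain, and good expression argues against serious instability.

Could extraction hide binding? NP40 removes soluble protein and could also strip a weakly bound fragment. That limits what we say about transient contacts, but stable incorporation should survive, as the full-length control shows. Endogenous BILBO1 also supplies an existing collar, so the fragment has something to join.

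We can therefore conclude that the N-terminal domain alone is insufficient for stable, detergent-resistant association with the collar, which requires sequences elsewhere in BILBO1. The fragment is most likely soluble, as staining unextracted cells could confirm. It may still bind partners or be essential within the intact protein.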